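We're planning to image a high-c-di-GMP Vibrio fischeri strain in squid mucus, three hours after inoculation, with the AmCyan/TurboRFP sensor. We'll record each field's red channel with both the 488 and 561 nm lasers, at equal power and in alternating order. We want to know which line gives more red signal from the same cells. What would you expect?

Your strain will express its reporter strongly, and a reporter can alter the behaviour of whatever carries it. In squid, this sensor can leave a high-c-di-GMP strain in small, diffuse groups, possibly because making so much protein interferes with aggregation. That misleads anyone who takes the sizes or sensor ratios to represent undisturbed bacteria.

It may well happen in your animals. But you are comparing two lasers on the same cells, and the winner depends on TurboRFP's excitation spectrum. Whether those cells are packed or scattered, both lasers meet the same protein, which absorbs best near 550 nm.

Expect 561 nm to win clearly. Use the sensor strain as planned, keep the detection window and gain fixed, and compare background-subtracted red intensity within identical outlines. This question needs no separate GFP-labelled animals.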